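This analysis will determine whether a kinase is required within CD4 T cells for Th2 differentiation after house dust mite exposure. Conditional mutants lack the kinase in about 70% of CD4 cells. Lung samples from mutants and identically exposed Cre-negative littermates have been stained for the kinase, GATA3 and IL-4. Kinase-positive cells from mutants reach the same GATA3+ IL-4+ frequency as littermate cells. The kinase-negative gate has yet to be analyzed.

The standard comparison uses undeleted cells as internal controls, which can conceal an intrinsic defect when the deleted majority supplies too little IL-4 for either population to differentiate. Here the undeleted cells match those of exposed littermates, so the inducing signal is adequate and mixed chimeras are unnecessary.

We will therefore compare GATA3+ IL-4+ frequencies between kinase-negative and kinase-positive live CD4 singlets, using a test paired by mouse. A deficit in kinase-negative cells will indicate an intrinsic requirement. Similar frequencies, with a narrow confidence interval, will argue against one.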